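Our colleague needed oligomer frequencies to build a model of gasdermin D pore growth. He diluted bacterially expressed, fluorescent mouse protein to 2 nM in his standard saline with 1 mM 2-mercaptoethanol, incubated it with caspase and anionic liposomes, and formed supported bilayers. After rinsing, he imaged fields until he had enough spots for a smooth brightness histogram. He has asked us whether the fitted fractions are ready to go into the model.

The fractions should wait. This much mercaptoethanol can keep nanomolar gasdermin D from staying on membranes, and pooling extra fields hides the loss. He should rerun with reductant removed from buffers and stocks, and establish spot density before fitting sizes. Not every group sees this effect, so his original recipe belongs alongside for comparison. The cysteines he is protecting may also be S-acylated already, despite bacterial expression. He can find out by capping free thiols with N-ethylmaleimide, then blotting for protein captured through its thiols only after hydroxylamine treatment.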